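When does collecting more data stop helping?

Geneticists can meet the limit when counting gene copies by PCR. A small sequence change can prevent a primer from binding one copy, leaving the count one short on every run. It takes an assay aimed at different sites to expose the omission.

Synthetic biologists meet it when cloning very strong promoters, the DNA that drives gene expression. Many variants never yield colonies, possibly because the resulting RNA harms the cell, and further screening cannot retrieve them. The mechanisms differ, but both losses depend on sequence and precede the counting.

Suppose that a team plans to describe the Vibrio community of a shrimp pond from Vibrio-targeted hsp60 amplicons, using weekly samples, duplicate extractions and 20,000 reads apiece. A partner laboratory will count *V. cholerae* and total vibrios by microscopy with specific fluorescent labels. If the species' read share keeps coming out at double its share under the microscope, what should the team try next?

Deeper sequencing is tempting, but these reads also come after a step that can prefer some sequences. Adding more would be like screening further surviving colonies, while the microscope offers the independent view that a second assay gives the geneticist.

The discrepancy also points the expected way. Although evidence is limited to one primer pair, hsp60 sequencing tends to exaggerate *V. cholerae* and *V. vulnificus*. Their two copies of the gene, one per chromosome, may contribute, as may primer affinity. The team risks discarding good microscope counts.

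Its next run should contain even and uneven mixtures of counted cells of the pond's main species, extracted like the samples. Each species' read share divided by its cell share in the even mixture gives a correction factor. Divide read shares by those factors, rescale to 100%, confirm that the uneven mixtures come out right, and then repeat the comparison with the microscope.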